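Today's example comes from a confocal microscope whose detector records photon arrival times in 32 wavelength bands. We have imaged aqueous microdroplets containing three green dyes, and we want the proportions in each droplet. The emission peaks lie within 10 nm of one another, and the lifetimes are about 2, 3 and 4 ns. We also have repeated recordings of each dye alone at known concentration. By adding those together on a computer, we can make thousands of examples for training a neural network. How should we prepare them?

Your instinct will be to divide each wavelength-by-time array by its largest value. That preserves the spectrum, and a spectral difference raises or lowers a whole decay, making it an easy clue for the network. But real droplets never quite match summed references. With dyes this alike, a slight mismatch looks like a large change in composition, and a minor dye can disappear from the answer. So we will give every band's decay the same height and throw away the dim bands.

First, record the references in the droplets' own buffer, because solvent affects brightness and lifetime. Subtract background and crop each decay from its peak, keeping about 10 ns.

Second, at matched exposure, divide each reference by its concentration. Call that P_k, and leave the brightness differences between dyes intact.

Third, build M = Σ f_k P_k, letting the fractions f_k span all compositions and drawing on different replicates. Do this before scaling the bands, or your labels will no longer be concentration fractions.

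Fourth, discard bands where fitted lifetimes scatter widely between replicates, since scaling would magnify their noise. Use that one selection throughout.

Fifth comes the step that matters most. For each array, fit a smooth polynomial A(λ) through its band maxima and compute X(λ,t) = M(λ,t)/A(λ). Every decay now starts near one, so the network has to learn from how the light fades.

Sixth, flatten X and train. Give the real droplets identical preprocessing.

Finally, make droplets of known composition and try both scalings on them. The evidence for this recipe is narrow, and synthetic tests cannot settle the matter because they share the training set's assumptions. Watch for missing dyes, and overlay real and synthetic spectra and lifetimes to see which agree. Had our dyes differed clearly in color, or hardly at all in lifetime, we would have kept the spectrum.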